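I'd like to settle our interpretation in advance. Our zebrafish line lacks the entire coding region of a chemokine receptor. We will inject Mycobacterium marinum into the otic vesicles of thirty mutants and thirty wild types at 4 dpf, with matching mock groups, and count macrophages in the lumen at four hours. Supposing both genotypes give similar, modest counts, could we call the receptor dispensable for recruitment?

Residual receptor activity often clouds a negative result, but a complete deletion excludes it. My difficulty is that you would be inferring equal attraction from equal numbers past a barrier. When few cells get through in either group, very different crowds can be waiting outside.

That is a real possibility in your larvae. Although luminal counts can expose defects at 3 dpf, macrophages at 4 dpf enter less readily and build up around the vesicle. Your wild types might recruit many more cells than the mutants without your seeing it, and you would dismiss a receptor that matters.

To make a negative result interpretable, inject at 3 dpf or include the surrounding tissue. For the latter, use a wild-type pilot to locate where infected macrophage density falls to the mock level, and fix a band out to that distance. Record lumen and band separately, then compare their mock-subtracted sums between genotypes, with a confidence interval to show how large a defect you can exclude.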